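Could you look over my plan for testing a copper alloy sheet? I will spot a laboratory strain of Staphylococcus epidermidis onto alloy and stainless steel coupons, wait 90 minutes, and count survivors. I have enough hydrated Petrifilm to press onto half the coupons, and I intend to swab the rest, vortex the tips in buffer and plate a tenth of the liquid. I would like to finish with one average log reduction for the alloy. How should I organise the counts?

Plan on two log reductions, because a pooled average would depend largely on how many coupons you happened to swab. Pressed film can yield 100–1,000 times more colonies than swabs from copper, while agreeing closely on steel. The likely explanation, still unproven, is that copper-injured cells recover on gel but die during rubbing and vortexing. Your steel controls cannot correct for that loss.

Assign separate coupons to all four combinations of metal and method, keeping area, exposure, medium and incubation alike. Plate all the swab liquid, since hundreds of film colonies may correspond to none from a swab.

Within each method, calculate efficacy as mean log10(steel count) − mean log10(alloy count). Label both results. Swabbing is closer to standard efficacy tests, whereas film detects more recoverable cells.

Then calculate G = mean log10(film count) − mean log10(swab count) for each metal. G(alloy) − G(steel) estimates the copper-specific gap, which varies widely between products. Blank swabs mean below detection and make that gap a lower bound. A large G on steel suggests a collection problem.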